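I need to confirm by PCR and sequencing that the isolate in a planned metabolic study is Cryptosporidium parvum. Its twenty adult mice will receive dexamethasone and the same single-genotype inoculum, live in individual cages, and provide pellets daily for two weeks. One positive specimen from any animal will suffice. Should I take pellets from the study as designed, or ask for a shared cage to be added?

These animals are being kept apart for ease of measurement, and husbandry chosen for that reason can alter the biology under observation. In this model, lone mice shed far fewer oocysts than mice in fours, and perhaps four in ten never shed detectably. The reason is unknown, and I have no grounds to think ours will be exempt.

But could that change my answer? I am asking which organism is present, and its sequence reads the same whether it is plentiful or scarce. Even a pessimistic 40% shedding rate gives about eight positive animals, and I need one.

I'll take pellets from the study as designed. Housing in fours with brief separation for sampling matters when a comparison depends on strongly shedding controls, but this identification needs no extra cage.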